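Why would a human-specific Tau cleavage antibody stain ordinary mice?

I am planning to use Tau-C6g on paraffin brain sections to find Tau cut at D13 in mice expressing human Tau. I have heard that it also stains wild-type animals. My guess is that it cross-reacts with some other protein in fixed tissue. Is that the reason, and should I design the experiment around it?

Best answer: It does stain wild-type brain, at 1:100 after 20 minutes of pH 9 retrieval at 97 °C, even though mouse Tau is said to lack the epitope. Binding to something else is the likely cause, but nobody should rule out the detection reagents yet. Either way, taking the stain at face value could have you reporting a nonexistent fragment.

Process wild-type brain, your samples and a positive control together, with and without Tau-C6g on adjacent sections. Fix any background in the sections lacking primary antibody first. If wild-type brain then still stains, abandon the stain as a cleavage measure. If it is blank and your samples stain, preadsorb the antibody: Caspase-6-digested recombinant Tau must abolish the signal, and undigested Tau must leave it.

A denaturing blot is worth trying, since it detects digested recombinant Tau. It has not been shown to work for brain, so a failed stain plus an absent band means "undetermined".

So yes, plan around it, and put wild-type sections in your very first run.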